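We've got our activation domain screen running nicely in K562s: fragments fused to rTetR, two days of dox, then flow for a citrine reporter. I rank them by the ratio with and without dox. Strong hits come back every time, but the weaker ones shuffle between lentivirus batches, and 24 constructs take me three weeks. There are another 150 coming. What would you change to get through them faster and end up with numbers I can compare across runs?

I'd move to 96-well plates for packaging, transduction and flow, and drop the ratio, since its small, noisy denominator can shuffle weak hits. Score the percentage citrine-positive with dox, gated against rTetR alone with dox, and keep the no-dox wells to flag leakiness. Dox recruits the whole fusion, so only signal above that control can be credited to the fragment.

Batch differences probably also reflect copy number, so aim for under 30% transduced and gate on a matched window of a linked marker such as mCherry. Run two independent transductions, and scale every plate to the same negative, weak and strong controls, using one frozen reporter stock.

If more fragments will follow these 150, pool them instead: infect at an MOI around 0.3, keep 1,000 cells per construct, sort into four citrine bins and sequence. Include your existing 24 to tie the datasets together.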